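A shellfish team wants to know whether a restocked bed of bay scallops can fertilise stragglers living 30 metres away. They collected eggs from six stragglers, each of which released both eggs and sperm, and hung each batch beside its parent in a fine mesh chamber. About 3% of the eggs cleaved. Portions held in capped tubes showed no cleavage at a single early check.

Genotype the larvae and adults before crediting the bed. Eggs can meet their parent's sperm, so total fertilisation is F = S + X, selfed plus outcrossed. Subtracting the capped tubes gives X only if they measure S, but a check can miss selfing that is patchy or starts hours later. S could therefore be the whole 3%.

Only outcrossed larvae carry non-maternal alleles beyond genotyping error. If k of n larvae do, X = F × k/n. Without genotypes, report 3% as an upper bound that could all be selfing.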